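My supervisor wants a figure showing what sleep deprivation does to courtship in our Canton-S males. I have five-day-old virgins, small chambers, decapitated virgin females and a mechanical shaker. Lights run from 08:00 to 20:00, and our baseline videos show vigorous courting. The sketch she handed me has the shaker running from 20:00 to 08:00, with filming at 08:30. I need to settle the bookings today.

That sketch covers ZT12-ZT0, after which males usually court about as well as rested ones. I could get two similar bars and wrongly dismiss sleep. Midnight to noon, ZT16-ZT4, should give a reduction, while sixteen hours should give a large one. I will book 20:00 to noon at 15 seconds per minute.

She will reasonably ask whether I just bruised the flies. My schedule contains 960 minutes × 1/4, or 240 minutes of shaking. A second group can receive those 240 minutes between 04:00 and noon at 30 seconds per minute. Neither gets extra recovery time. If the second group courts far more, the amount of shaking cannot readily explain the deficit.

I will film both groups and unshaken siblings for ten minutes at 12:30, using 24 males apiece, and check that they still walk. Spare males from each treatment will show whether sleep rebounds above their earlier afternoon baseline.

These timings come from a single laboratory, so my first run is a pilot. The figure legend will state the hours used.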